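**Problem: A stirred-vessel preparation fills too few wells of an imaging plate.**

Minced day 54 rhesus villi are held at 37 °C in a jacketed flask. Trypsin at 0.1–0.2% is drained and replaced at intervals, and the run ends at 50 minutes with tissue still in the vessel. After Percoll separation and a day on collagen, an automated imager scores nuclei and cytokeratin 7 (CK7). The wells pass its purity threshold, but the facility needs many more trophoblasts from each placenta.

Extend the run before ordering more tissue. Gentle trypsin can release most of the usable trophoblasts between roughly 50 and 200 cumulative minutes, so a short program designed to exclude fibroblasts may finish just as the productive period begins.

Divert the first 50 minutes of effluent away from the stock. Add five stirred half-hour cycles of 0.2% trypsin, draining each into its own tube and adding serum to 10%. Pellet and filter each fraction, separate it on 30%/65% Percoll for 20 minutes, and plate the washed interface cells.

Add a vimentin channel for the 24-hour scan. Early fractions can be dominated by unidentified cells bearing both markers, which the present classifier accepts. Have it report 100 × CK7-positive, vimentin-negative cells / all nuclei.

Choose fractions that reach 90% and also yield, attach and thaw well. The time window comes from a single laboratory, and stirring may move it, so test the early fractions individually too. Set the program to end where cell output declines or vimentin-only cells start climbing.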